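Read hastily, CC1 staining in freshly injured mouse spinal cord can suggest that insulating cells called oligodendrocytes have acquired a neuronal protein. In fact, this supposed oligodendrocyte antibody can label neurons themselves after injury.

Mouse pancreatic stellate cell preparations can similarly look purer than they are, because mesothelial cells from the organ's surface carry the customary markers too. Both tests merge two populations under one name.

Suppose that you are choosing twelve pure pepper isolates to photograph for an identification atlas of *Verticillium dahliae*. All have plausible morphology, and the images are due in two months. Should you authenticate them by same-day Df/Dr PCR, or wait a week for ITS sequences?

The quicker route relies on a yes-or-no signal, which cannot distinguish its target from untested neighbours that also say yes.

| Role | Cord | Pancreas | Atlas |
|---|---|---|---|
| Identifier | CC1 | Stellate markers | Df/Dr band |
| Target | Oligodendrocytes | Stellate cells | *V. dahliae* |
| Intruder | Neurons | Mesothelium | Similar fungi |
| Misattributed | Proteins | Properties | Photographs |

Choose sequencing. *Gibellulopsis nigrescens*, a lookalike also found on pepper, can give the same 490 bp band, as can *V. isaacii* and *V. longisporum* A1/D1, so a positive is only presumptive. Sequence all twelve using ITS1/ITS4. Build a tree with authenticated references for all ten *Verticillium* species and *G. nigrescens*, since top database hits can mislead. Exclude *V. longisporum* with A1f/A1r before writing the captions.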